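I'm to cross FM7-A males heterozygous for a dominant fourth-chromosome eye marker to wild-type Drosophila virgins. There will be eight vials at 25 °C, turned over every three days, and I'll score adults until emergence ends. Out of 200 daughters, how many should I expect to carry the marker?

Answering 100 assumes that a laboratory workhorse is normal in a respect it wasn't chosen for. Engineering can leave damage that later gets blamed on something else. An old yeast deletion host, possibly rearranged, can cap growth so that good enzymes look no better than poor ones. Here a balancer defect could make my marker look harmful.

FM7-A is actually two pieces, with the X tip and rDNA joined to an unmarked fourth. These fathers need that fourth to live, so it must be the marker's partner. Marked daughters normally miss it, have only one X tip, and seem to survive less well.

At half survival and equal transmission, I'd get a third, or about 67. Transmission is unmeasured, so there could be far fewer. I'll run a pilot, score the sexes separately, and plan from the lower confidence limit of the marked fraction.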